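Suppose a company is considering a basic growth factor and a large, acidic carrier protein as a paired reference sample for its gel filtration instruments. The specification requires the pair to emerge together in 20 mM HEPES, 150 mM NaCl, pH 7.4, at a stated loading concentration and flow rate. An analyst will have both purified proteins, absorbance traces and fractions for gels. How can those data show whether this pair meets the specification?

The specification fixes the salt at 150 mM, so the ordinary run measures exactly what is wanted. This follows from how the peaks arise.

In the injected sample, carrier A and factor B are in equilibrium with their complex, with Kd = [A][B]/[AB]. The fraction of factor bound is therefore [A]/(Kd + [A]), where [A] is the concentration of free carrier. On the column, the sample is diluted, and released factor falls behind the larger species. Without rebinding, the fraction of complex surviving for a time t is exp(−kt), where k is the dissociation rate constant. Co-elution thus depends on concentration, run time and binding strength in the running buffer.

Salt enters because it weakens charge attraction. Adenovirus C5 hexon and human lactoferrin stay together at 5 mM NaCl and largely separate at 10 mM. Someone asking whether an oppositely charged pair can bind at all should therefore try nearly salt-free buffer before saying no. Here, however, a pair that held only at 5 mM would fail just as a pair that never bound would. The extra run could not change the verdict.

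The procedure follows directly.

1. Equilibrate the column and both proteins in the specified buffer, so that binding is tested under the required conditions.

2. Run each protein alone to establish its elution position and recovery.

3. Mix the proteins at the stated concentration, check for precipitation, and run at the stated flow rate.

4. Examine the fractions by SDS-PAGE. Look for factor that has moved from its own position into the carrier fractions. A smaller free peak is insufficient, since protein can be lost without binding its partner.

A negative result means that the pair does not survive these conditions, and says no more about binding than that. Run at 150 mM NaCl, accept the pair if it co-elutes, and reject it if it separates.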